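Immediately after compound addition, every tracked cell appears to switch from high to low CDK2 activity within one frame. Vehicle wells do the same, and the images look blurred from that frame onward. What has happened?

Most likely the addition knocked the plate out of focus. Blur mixes nuclear and cytoplasmic signal and spoils the segmentation masks, distorting the ratio used to report CDK2 activity. A simultaneous drop in vehicle wells makes a compound effect very unlikely as the explanation.

Refocus on the plate if you still have it. If sharp images restore the ratios, the plate shifted or autofocus lost its lock. If they stay hazy, check for condensation or liquid underneath. Exclude the blurred frames, as they cannot reliably be rescued.

Next time, clamp the plate, pause acquisition, add a small prewarmed volume without touching the wells, and confirm focus before resuming. Rehearse with medium alone, and use image-based autofocus if the hardware lock keeps failing.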